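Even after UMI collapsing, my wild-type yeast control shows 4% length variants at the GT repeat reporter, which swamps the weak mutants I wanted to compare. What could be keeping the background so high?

Most likely it's polymerase slippage during UMI tagging, which the whole family inherits and collapsing can't remove. Real wild-type GT instability is normally far below 4%.

Put a sequence-verified plasmid carrying the same repeat through the prep. If it's similarly high, cut tagging to two cycles, compare tagging polymerases and remove leftover UMI primers before amplifying. Judge the enzymes on your own GT repeat, since even similar proofreading polymerases can differ in stutter. Also reanalyse with at least five reads per family and strong agreement. A big drop means small families were letting stutter through.

If the plasmid is clean, suspect a mixed or jackpot culture and restart from several verified single colonies.

Should the background stay too high, ligate duplex UMIs before any PCR, or use a fluctuation assay with the repeat in frame in URA3 and 5-FOA selection, which suits weak mutators well.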